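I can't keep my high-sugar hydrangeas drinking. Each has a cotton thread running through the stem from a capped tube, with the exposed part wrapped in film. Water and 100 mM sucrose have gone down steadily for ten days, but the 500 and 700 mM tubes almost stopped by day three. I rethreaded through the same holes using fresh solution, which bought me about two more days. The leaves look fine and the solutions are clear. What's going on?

Your strong solutions are most likely crystallizing in the wicks. From about 300 mM, sucrose can do this even under film, probably because slight evaporation concentrates it in the thread. At 500 to 700 mM it is also roughly twice as viscous as water and draws water from the surrounding tissue, which works against uptake. Getting two more days from the same holes fits this, because it shows that they could still take up liquid.

Wound plugging may contribute, especially if strong sugar is injuring the cells around the hole, but ordinary healing would have slowed your controls too. Microbial blockage is less likely with clear solutions, although it can develop unseen in the thread.

Unwrap a few stalled wicks. Gritty, tacky or stiff thread points to concentrated sugar, browning around the hole to injury, and slime or a sour smell to microbes. Then rethread a few plants through their old holes, half with 100 mM and half with the strong solution. If only the 100 mM keeps running past three or four days, concentration is the problem. If both stop, you need fresh holes a few centimeters away. For slime, use boiled thread and sterile solution, changed every two days.

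For the next run, I'd keep your doses and feed every group, controls included, through a leaf stalk. Cut off one blade, immediately immerse the stalk in a supported tube of solution, and keep it submerged. Trim off 0.5 cm after a week, or sooner if uptake slows. Try a few plants first to check that hydrangea stalks stay attached and drinking. Save wicks for runs at 200 mM or less, keeping the thread short, sleeved in narrow tubing sealed at the stem, and the liquid level just below the hole. Make sure each cap has a pinhole vent.

Before interpreting this run, multiply volume consumed by concentration for each plant. One milliliter at 500 mM supplies as much as five at 100 mM, so your high groups may have had plenty of sugar, but in two short pulses. Treat that figure as an upper limit, since some stayed in the thread.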